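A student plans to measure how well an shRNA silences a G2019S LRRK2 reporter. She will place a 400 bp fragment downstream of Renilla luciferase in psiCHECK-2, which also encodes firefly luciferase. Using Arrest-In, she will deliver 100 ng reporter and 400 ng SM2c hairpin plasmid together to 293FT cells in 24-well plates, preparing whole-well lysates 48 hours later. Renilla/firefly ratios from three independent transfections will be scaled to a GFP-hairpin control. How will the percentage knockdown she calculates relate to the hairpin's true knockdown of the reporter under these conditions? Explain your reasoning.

Your ratio reports how much Renilla is made from the transcript carrying the LRRK2 fragment, relative to firefly made from a separate transcript on the same plasmid. Cleavage within the fragment lowers Renilla while sparing firefly, and differences in delivery or cell number largely cancel. An inactive hairpin should therefore give about the same ratio as the GFP control, which also accounts for the general burden of hairpin expression.

The main way to hide real silencing would be for some cells to receive reporter without hairpin, since their Renilla ends up in the same lysate. To turn a true 90% knockdown into 70%, those cells would have to supply about 22% of the control signal. That is unlikely here. Plasmids mixed before complexing enter together in many copies, and the hairpin is in fourfold excess by mass. Cells receiving so little DNA that they miss the hairpin also contribute little light, and untransfected cells contribute none.

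Your calculated knockdown, 100 × (1 − test ratio/control ratio), should therefore closely match the true knockdown of the reporter at this dose and 48 hours, with no correction for transfection efficiency needed.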